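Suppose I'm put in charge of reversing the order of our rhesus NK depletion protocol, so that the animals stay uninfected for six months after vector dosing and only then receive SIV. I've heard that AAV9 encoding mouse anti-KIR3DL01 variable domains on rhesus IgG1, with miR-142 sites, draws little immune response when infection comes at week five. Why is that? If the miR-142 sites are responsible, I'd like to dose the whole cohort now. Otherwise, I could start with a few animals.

Nobody has established why anti-drug antibodies (ADA) stay low. The miR-142 sites might help by silencing expression in antigen-presenting cells. Limited somatic mutation might matter, or sustained exposure might induce tolerance. SIV might also weaken the response, and that is the possibility my new schedule would expose. I can't credit the sites and assume that six uninfected months are safe.

What I do know is that these mouse domains are compatible with months of depletion on the original schedule. That makes the simple chimera worth trying before grafting or immunosuppression.

I'll retain the whole design, including the miR-142 sites, M428L/N434S and the C9 tag. I'll inject 3 × 10^12 genome copies/kg intramuscularly into two or three AAV9-seronegative animals with binding allotypes and leave them uninfected. Through week 13, I'll record serum antibody, ADA, target counts and tag staining. If rising ADA accompanies antibody collapse, I'll try another clone, grafting or drugs.

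My choice is to start small, and to dose the rest when antibody has plateaued and the targets remain absent.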